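Anyone scoring fly meals by gut colour would assume that a fly which eats blue food looks blue. Yet papaverine, for unknown reasons, makes the dye indigo carmine less visible over time. Flies that ate the drug can look unfed, so avoidance is exaggerated.

Cell biologists likewise trust an enzyme stain to reveal senescent cells. A day of bafilomycin can almost abolish that stain a week later, probably by disrupting the enzyme, although the cells otherwise still look senescent. In both cases, the treatment erases the evidence used to judge it.

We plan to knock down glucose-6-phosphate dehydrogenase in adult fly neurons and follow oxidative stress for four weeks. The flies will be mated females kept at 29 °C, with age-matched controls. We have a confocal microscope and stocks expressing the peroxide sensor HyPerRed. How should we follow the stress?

Here too, the indicator would have long contact with the treatment. If it suffers, its disappearance will pass for a fall in what it measures.

| Treatment | Indicator | False reading |
|---|---|---|
| Papaverine | Blue dye | Less feeding |
| Bafilomycin | Enzyme stain | Less senescence |
| Knockdown | HyPerRed | Less peroxide |

The match is one of pattern, and it has a limit. Changing dye solves the feeding problem, but changing sensor may not help, because the NADPH sensor iNap1 can fail too.

Prolonged disruption of redox metabolism can extinguish these sensors, beyond the fading due to age. Redox imbalance is probably responsible, though the evidence is thin. Pilot every genotype at every intended age, starting around day five, with sensorless brains to define background. Challenge HyPerRed with 600 µM peroxide and then 10 mM pyruvate, adapting these larval conditions to adults. Compare only ages at which all groups are visible and responsive. For late ages, stain fixed brains for the lipid damage marker 4-hydroxynonenal, normalized to N-cadherin.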